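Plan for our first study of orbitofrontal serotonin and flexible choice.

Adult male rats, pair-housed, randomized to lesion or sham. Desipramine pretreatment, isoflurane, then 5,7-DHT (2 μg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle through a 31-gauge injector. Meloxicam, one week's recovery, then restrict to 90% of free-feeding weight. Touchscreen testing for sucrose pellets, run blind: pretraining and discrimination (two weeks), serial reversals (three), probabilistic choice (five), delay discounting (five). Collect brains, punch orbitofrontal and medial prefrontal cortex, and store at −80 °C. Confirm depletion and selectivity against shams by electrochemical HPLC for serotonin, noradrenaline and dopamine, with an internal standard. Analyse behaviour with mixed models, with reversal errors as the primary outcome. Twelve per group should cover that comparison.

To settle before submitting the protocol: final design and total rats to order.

Several of the supporting treatments have effects of their own. Desipramine and isoflurane can alter monoamine signalling, but both groups receive them once, weeks before reversal testing. Ascorbate and the injector can irritate cortex, which the shams account for, and brief meloxicam treatment is unlikely to block a toxin acting inside terminals. Desipramine does not protect dopamine fibres, but your HPLC checks that selectivity. Food restriction and sucrose can influence serotonin, yet they are matched between groups.

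The toxin has a further consequence that shams cannot cover. Injected into cortex, 5,7-DHT destroys local axons while largely sparing their raphe cell bodies, and injured serotonin axons can sprout and regrow over weeks to months. Your reversals occupy roughly weeks four to six after surgery, whereas brains are collected at about week sixteen. Serotonin could recover substantially in between.

Modest depletion at the end would then be ambiguous, because the lesion might have failed or might have worked and faded. A null reversal result would be particularly hard to interpret, and early noradrenaline or dopamine loss could also be missed. Freezing and an internal standard protect the measurement but cannot recover that history. As this is your first study, you have no time course for these injections to fall back on.

Stopping after reversals would solve the problem but sacrifice two tasks. A small parallel cohort preserves them, and roughly six per group should reveal the large depletion you need.

I am fairly confident that recovery is a real risk, though its extent is uncertain, so I would make one addition. Run six lesioned and six sham rats alongside the main cohort, with identical restriction and training, and collect their brains at the end of reversals. Order 40 rats, comprising 24 for the full sequence, 12 for this earlier measurement and four as a rough allowance for losses. The two collections will then bracket depletion during the later tasks.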